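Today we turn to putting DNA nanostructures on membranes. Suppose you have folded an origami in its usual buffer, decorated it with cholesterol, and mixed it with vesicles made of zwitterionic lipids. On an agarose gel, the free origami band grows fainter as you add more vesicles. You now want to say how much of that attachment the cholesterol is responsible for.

You cannot tell yet, because the usual buffer contains magnesium, which can glue even bare DNA to these lipids. Would extra salt fix that? Don't count on it. Sodium drifts out of the well, and magnesium in the running buffer can renew the attachment.

So eliminate magnesium from four places: sample, vesicles, gel and tank. Wash the origami into buffered 500 mM NaCl to support its fold, match the vesicle buffer, and run cold in plain 0.5× TAE. Laboratories report varying success, so image your structures and verify that anchorless origami ignores your largest vesicle dose.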